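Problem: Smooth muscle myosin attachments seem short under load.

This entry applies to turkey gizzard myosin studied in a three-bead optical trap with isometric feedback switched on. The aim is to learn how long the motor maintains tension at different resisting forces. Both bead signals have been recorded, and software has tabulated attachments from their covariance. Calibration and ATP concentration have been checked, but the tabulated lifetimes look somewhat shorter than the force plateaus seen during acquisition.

Most users first raise the minimum event duration or insist that covariance return fully to its unbound level. Neither reliably helps. With feedback running, covariance can reach that level for a few milliseconds without myosin letting go, and deleting the resulting small pieces leaves the larger ones truncated.

1. Recover all candidates, including the shortest.

2. Estimate the baseline and noise of the motor bead, the one in the steered trap, from long unbound periods nearby.

3. Close a gap only if it is shorter than twice the covariance window and motor-bead force does not come back to baseline within that noise. If force comes back, keep the events separate.

4. Now reject events shorter than two windows and allow for this cutoff in rate fits. Remeasure forces against the baseline following the final detachment.

The rule derives from cardiac myosin, and its gap limit has not been optimized. Vary the limit, report the fraction merged, and verify that load continues across closed gaps. The force test is uninformative near zero load, and slow feedback can disguise a real release and quick rebinding.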